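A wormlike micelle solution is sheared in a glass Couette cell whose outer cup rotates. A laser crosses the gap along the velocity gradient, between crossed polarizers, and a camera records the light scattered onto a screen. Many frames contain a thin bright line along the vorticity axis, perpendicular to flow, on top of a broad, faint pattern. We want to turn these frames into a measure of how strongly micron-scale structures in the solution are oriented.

First image the empty cell at several cup angles, keeping the beam position, polarizers, exposure and gain unchanged. The reason follows from what the camera collects. Approximately,

I(q, φ, α) = S(q, φ) + G(q, φ, α),

where q is the scattering vector magnitude, φ the azimuth and α the cup angle. S comes from the solution, and G from the glass and optics. Crossed polarizers need not eliminate G, which can form the same line as flow-aligned structures.

Emptying the cell sets S to zero and exposes G, but only for the illuminated patch of glass. One clean blank therefore says little about other angles. Likewise, subtracting a blank taken at α₀ leaves S + G(α) − G(α₀), which equals S only if both patches scatter alike.

If blanks show streaks, clean and remeasure. Mask any sectors still affected, identically in all compared frames. Within a fixed q band, the profile is then

I(φ) = sum of unmasked intensities at φ / number of unmasked pixels at φ.

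Fully masked azimuths are missing data, and any peak there remains unresolved.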